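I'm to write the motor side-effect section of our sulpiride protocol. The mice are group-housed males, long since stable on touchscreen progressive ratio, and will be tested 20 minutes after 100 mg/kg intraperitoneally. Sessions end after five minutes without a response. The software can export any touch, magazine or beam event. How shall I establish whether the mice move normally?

Whatever I pick will be measured in animals that know their job by heart. That matters because modest dopamine blockade tends to reach idle movement before it reaches a familiar, cued action, which practice has probably made resistant.

Collection latency would be the conventional choice, but the dash to the magazine is exactly such an action. It can stay normal under this regimen, along with breakpoint and the post-reinforcement pause, while locomotion falls by around 30%. I'd be issuing a false all-clear.

The section will say that intact task performance does not demonstrate intact movement, and will specify beam-break rate as the activity measure. I'll export front and rear counts separately, divide by each session's duration, and compare with dedicated vehicle days. Latencies will get their own analysis. If rates drop at both ends, I'll flag possible motor suppression even when every latency matches vehicle.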